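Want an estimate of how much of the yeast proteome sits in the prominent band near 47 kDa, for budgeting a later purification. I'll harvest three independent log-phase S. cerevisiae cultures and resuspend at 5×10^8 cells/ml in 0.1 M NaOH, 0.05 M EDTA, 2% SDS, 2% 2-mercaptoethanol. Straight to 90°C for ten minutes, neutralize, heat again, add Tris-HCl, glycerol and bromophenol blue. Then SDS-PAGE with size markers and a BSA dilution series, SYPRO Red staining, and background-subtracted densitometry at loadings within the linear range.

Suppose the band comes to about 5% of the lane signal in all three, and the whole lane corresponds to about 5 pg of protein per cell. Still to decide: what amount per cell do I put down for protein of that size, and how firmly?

The straightforward figure is 5% of 5 pg, or 0.25 pg per cell. At 47 kDa, that is roughly 3 million molecules.

Poor or selective extraction could distort it, since the cells are never mechanically broken. However, hot alkali with SDS and reducing agent makes the wall permeable and solubilizes the great majority of protein. The recovered 5 pg is also about what a log-phase haploid cell contains, leaving little room for a large missing pool. SYPRO Red varies fairly little between proteins, so calibration against BSA within the linear range is adequate for budgeting.

The band will contain several proteins, probably including the enolases and perhaps Pgk1. That is fine for an estimate by size, although any single purification target will make up only part of it.

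I'll put down 0.25 pg per cell for protein near 47 kDa, or about 2.5 mg per 10^10 cells before purification losses. Allowing roughly 30% either way for counting and calibration, that is a firm planning figure.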